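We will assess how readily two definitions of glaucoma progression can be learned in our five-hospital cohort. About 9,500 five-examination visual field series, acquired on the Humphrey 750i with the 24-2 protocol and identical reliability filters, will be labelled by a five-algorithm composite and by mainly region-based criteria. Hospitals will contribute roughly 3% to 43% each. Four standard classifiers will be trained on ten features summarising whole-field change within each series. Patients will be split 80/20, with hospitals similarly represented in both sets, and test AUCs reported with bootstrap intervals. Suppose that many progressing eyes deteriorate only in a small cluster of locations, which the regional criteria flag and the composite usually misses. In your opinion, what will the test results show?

Let's start with what the classifiers can see. Whole-field summaries suit broad deterioration, and rely on a change surviving averaging. If four of 52 locations each lose 5 dB, the mean moves only about 0.4 dB, which is comparable to ordinary test-retest variation. Our focal progressors will therefore often resemble stable eyes. A feature such as pattern standard deviation could recover some signal, but probably not all of it.

Now we label those eyes. The composite usually calls them stable, agreeing with the features. The regional criteria call them progressing, creating many positives that are hard to separate from negatives.

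Could the models be exploiting hospital identity instead? We would need large site differences in both progression rates and features, acting differently on the two labels. With the same instrument, protocol and filters, and features describing within-eye change, that should be minor. Transfer to new hospitals is a separate question.

So we should expect higher test AUCs for the composite across all four classifiers, with regional labels lower but above chance, and their misses concentrated in focal progressors. That shows the composite is easier to learn from these features, without showing it is clinically better. Adding cluster-level features should narrow the gap.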